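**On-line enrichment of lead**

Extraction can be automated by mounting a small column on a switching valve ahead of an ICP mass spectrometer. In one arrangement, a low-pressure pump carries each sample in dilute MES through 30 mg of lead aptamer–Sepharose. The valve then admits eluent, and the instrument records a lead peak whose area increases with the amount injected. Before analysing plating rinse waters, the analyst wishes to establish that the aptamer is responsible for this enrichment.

A proportional peak cannot establish this, because in dilute MES unrelated DNA also collects lead, along with other divalent metals. The carrier itself must suppress binding to the backbone and support.

Use 5 mM MgCl₂ at pH 6.0, without additives, as both carrier and sample medium. Program 5 mL of conditioning, a 1 mL injection and a 5 mL rinse, all at 4 °C. Shortening the rinse to raise throughput weakens the discrimination. Release is slow, so deliver three 250 µL plugs of room-temperature 1 mM EDTA at pH 6.0, halting the pump for seven minutes on each.

Repeat the program with a poly-T column, monitoring lead and competing metals throughout loading, rinsing and elution. For each metal, divide the mass eluted by the mass injected. Recognition should give about four fifths of the lead from the aptamer and only about a tenth from poly-T, with most cadmium, cobalt, nickel and zinc leaving before elution. Copper is not removed. These expectations come from cartridges, so confirm them in the flow system, and extend the rinse if the control peak remains large.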